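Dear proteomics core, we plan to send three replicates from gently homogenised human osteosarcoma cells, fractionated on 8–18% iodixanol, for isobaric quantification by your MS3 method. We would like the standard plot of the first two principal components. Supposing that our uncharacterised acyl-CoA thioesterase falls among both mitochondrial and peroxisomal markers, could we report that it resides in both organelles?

Ratio compression is the usual suspect when clusters merge, but MS3 quantification greatly reduces it.

Your inference treats a shared position as biological evidence. When two reference groups respond similarly to a separation, anything belonging to just one of them will also resemble the other.

Mitochondria and peroxisomes can band at similar densities on this gradient, parting only in later components. An enzyme with a single home could therefore give exactly that plot, and dual residence would be unsupported.

Ask us for the later components and full-profile distances. Better still, try finely stepped differential centrifugation, which in these cells can separate the pair more clearly, probably on size. Remove intact cells at 200 × g, then send nine pellets taken at increasing force up to roughly 120,000 × g, with the supernatant. Outcomes vary between laboratories, so start with one set. We will check that the two marker groups separate from each other, and from lysosomes and endoplasmic reticulum, before interpreting your enzyme.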